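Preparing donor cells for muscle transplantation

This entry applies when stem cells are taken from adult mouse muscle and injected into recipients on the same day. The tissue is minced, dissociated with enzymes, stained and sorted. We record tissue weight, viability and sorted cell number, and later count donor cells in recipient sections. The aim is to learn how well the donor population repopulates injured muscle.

Graft counts come from cells that have endured digestion, which activates p38 and JNK and lowers survival and engraftment. Chilling only afterwards is too late.

1. Inhibit both kinases from harvest through sorting, because the pair protects better than either drug alone. Use 10 µM SB202190 plus 2.5 µM SP600125, reduced tenfold for harvest and washes.
2. Digest for 20 minutes at 37 °C, then move freed cells into ice-cold inhibitor buffer to spare them further stress.
3. Give the remaining fragments fresh enzymes and inhibitors for just 20 more minutes, since prolonged digestion costs potency.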